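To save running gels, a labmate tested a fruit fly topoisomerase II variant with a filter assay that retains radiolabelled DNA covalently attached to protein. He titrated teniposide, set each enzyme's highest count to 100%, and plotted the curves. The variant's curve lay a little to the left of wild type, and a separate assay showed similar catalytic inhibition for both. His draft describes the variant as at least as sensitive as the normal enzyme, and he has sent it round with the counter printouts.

Replot the original counts as a percentage of input DNA and compare the net plateaus before keeping that claim. Setting both maxima to 100% hides how many complexes were trapped. A variant that traps very few can still show a left-shifted curve and normal catalytic inhibition.

Check that enzyme and DNA amounts matched, that drug-free activities were comparable, and that teniposide reached saturation. Fit retained DNA = baseline + A × c^h / (CC50^h + c^h), where c is concentration, h is the Hill slope and CC50 is the midpoint. Use each enzyme's own drug-free baseline. Then report A(variant)/A(wild type) with replicate uncertainty, distrusting CC50 if counts barely rise.

"Sensitive" survives only if both A and potency are preserved. A severe fall in A, about fivefold or more, or a markedly higher CC50 supports resistance, and a modest fall is a partial response. That guide is unvalidated and comes from a few bacterial enzymes, so check the outcome in otherwise identical fly cells lacking a second sensitive copy.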